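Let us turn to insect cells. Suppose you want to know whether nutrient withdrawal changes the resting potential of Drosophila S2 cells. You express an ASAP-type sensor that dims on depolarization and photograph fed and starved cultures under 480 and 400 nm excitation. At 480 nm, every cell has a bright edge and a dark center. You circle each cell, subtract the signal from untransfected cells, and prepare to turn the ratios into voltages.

Notice that you judged the center dark at only one wavelength. Acidity favors the neutral chromophore, which absorbs near 400 nm, so sensor inside organelles can hide at 480 nm and still swell your denominator. Cells then look depolarized, each by a different amount. If starvation changes trafficking, you could discover a voltage effect that does not exist. Your subtraction cannot help, because untransfected cells have no internal sensor.

So let the 480 nm image tell you where the membrane is. Draw a strip just covering the bright edge, inspect it at 400 nm, and discard portions that meet internal spots or have an indistinct rim. Average those very same pixels in each channel, subtract each background, and divide 480 by 400. Read voltage from the steep part of a curve obtained from clamped cells with matching strips, optics, and buffered pH.

This advice rests on qualitative observations of rEstus in HEK293T cells. In fly cells, check it by broadening the strip. If the ratio drops, keep it narrow.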